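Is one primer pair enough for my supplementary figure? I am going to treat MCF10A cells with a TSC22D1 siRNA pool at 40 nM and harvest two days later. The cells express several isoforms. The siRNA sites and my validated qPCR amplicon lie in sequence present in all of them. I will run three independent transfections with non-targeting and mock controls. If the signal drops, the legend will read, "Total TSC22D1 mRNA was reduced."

Yes, one pair will do for that legend.

Extra assays become necessary when a conclusion singles out an isoform. With this gene in MCF10A cells, an siRNA that matches only one transcript can also send the others up or down, generally by a smaller amount. Someone who checks just the intended transcript can then get the ratio wrong and attribute a phenotype to the wrong form. That person has to measure each expressed isoform after each siRNA.

Your pool targets all the isoforms, your amplicon detects them all, and your statement concerns only their total. You are not assuming that any unmeasured sibling held steady. Even if the forms fell by different amounts, a lower shared-region signal would still support your sentence.

Analyze it in the ordinary way. Subtract the reference Ct from the TSC22D1 Ct for each sample, then subtract the corresponding non-targeting value to get ΔΔCt. With efficiencies near 100%, the fraction remaining is 2^(−ΔΔCt). Go ahead with your one primer pair, and report the mean and spread across the three transfections.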